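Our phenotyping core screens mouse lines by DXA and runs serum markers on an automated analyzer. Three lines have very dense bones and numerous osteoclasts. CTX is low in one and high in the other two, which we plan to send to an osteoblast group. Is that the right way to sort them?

Assay resorption directly in all three lines before assigning any. On any analyzer, barely functional osteoclasts can accompany CTX at twice normal or more. Normalizing to TRAcP 5b is unsafe because the mutation may also impair TRAP release.

Grow osteoclasts on bone slices from about six mice per genotype, using spleen for mutants and controls wherever bone fills the mutant marrow. Divide each animal's resorbed area by its osteoclast count. Call a line defective if osteoclasts form but the mutant/control confidence interval falls below a margin fixed beforehand from control variability.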